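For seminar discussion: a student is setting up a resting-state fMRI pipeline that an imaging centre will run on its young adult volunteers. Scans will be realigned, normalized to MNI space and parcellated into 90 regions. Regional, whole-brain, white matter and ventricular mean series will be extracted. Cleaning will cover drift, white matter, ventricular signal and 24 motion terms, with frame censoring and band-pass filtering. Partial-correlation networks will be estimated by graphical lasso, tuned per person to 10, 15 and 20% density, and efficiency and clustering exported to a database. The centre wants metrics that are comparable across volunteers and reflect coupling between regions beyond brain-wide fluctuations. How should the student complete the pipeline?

Suppose a volunteer grows drowsy or changes their breathing, and a fluctuation spreads across all 90 regions. White matter, ventricular and motion regressors remove some of it, but much of the grey matter component can remain. We have extracted the whole-brain series, yet nothing in the listed cleaning uses it.

Would partial correlation finish the job? Without a penalty it largely would, since the other 88 regions form a good proxy for the shared signal. But graphical lasso at 10 to 20% density shrinks most coefficients to zero, making that adjustment incomplete. A fluctuation shared by everything is poorly represented by a sparse network, so some of it can become edges among the regions that carry it most strongly. Matching density fixes how many edges each person has, but not where they fall, and clustering and efficiency depend on placement.

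Regressing out the whole-brain mean has costs too. It is close to a weighted sum of the regional series, so removing it leaves their covariance nearly singular and pushes correlations negative. That would be serious for a plain matrix inverse, but the lasso penalty keeps the estimate well defined. We also lose widespread neural activity, which the centre has chosen to exclude. Negative edges, however, should not be read as inhibition.

The other route for contamination is the cleaning itself. Filtering can smear motion spikes into retained frames, and separate regression and filtering steps can reintroduce removed noise. Censoring also leaves restless volunteers with less data, and noisier networks tend to look more random at the same density.

I would complete the pipeline with two additions. First, include the whole-brain series in a single model that performs nuisance regression and filtering together on retained frames. Second, use the same retained duration for everyone, excluding scans that fall short. I'm moderately confident this serves the centre's aim better than relying on sparse partial correlations alone.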